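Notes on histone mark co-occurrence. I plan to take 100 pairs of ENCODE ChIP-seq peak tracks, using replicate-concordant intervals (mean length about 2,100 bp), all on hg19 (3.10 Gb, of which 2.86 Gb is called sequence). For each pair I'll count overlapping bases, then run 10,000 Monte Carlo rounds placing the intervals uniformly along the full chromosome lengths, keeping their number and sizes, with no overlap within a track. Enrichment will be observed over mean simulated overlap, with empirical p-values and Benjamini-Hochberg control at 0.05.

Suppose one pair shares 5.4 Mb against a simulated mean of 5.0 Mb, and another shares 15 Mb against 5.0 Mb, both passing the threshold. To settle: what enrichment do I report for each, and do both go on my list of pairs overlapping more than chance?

For two independent tracks covering A and B bases in an available space of size G, expected overlap is approximately AB/G. Real peaks can occur only in the 2.86 Gb of called sequence, whereas the simulation spreads them over 3.10 Gb. Chance overlap in called sequence is therefore higher than simulated by a factor of about 3.10/2.86, or 1.084, which moves the expectation from 5.0 Mb to about 5.42 Mb.

That shift matters for any enrichment of around 8%. The first pair's apparent enrichment is 5.4/5.0, or 1.08, so the gaps account for its entire excess. Its significance is no reassurance. With roughly 5,000 overlaps averaging about 1 kb each, the simulated standard deviation would be roughly 0.1 Mb, putting even unrelated tracks about four standard deviations above the mean. Neither additional rounds nor Benjamini-Hochberg correction repairs a displaced null. The second pair falls only from 3.0 to 15/5.42, or about 2.8.

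Some called sequence is also poorly mappable, shrinking the available space further. To erase the second result, however, that space would have to fall to about 1.0 Gb, far below what mappability losses could explain. A shared preference for genes or promoters could contribute to the overlap, but that concerns why the marks co-occur, beyond this test against uniform placement.

Report about 1.0-fold for the first pair and leave it off the list. Report about 2.8-fold for the second and keep it. For final figures, rerun all 100 pairs with placement restricted to called sequence on each chromosome, ideally masking blacklisted and unmappable regions in both observed and shuffled tracks, then recompute the p-values and the correction.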